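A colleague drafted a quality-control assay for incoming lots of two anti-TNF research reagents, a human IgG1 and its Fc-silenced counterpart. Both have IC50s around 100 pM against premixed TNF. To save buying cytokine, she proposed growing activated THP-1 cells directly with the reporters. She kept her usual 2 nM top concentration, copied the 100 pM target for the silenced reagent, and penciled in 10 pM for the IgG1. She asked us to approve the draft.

Most people would begin as she did, holding the silenced antibody constant and expecting CD64 binding to improve the wild type. Both targets could be about tenfold too low, which would fail good lots.

Premixing lets antibody bind before cytokine reaches a receptor. In co-culture, it must intercept fresh, locally concentrated cytokine for hours, which appears harder even at matched bulk levels. Anchoring to CD64 offsets this penalty. A tight binder also has little room to improve, since occupying half the cytokine takes bivalent IgG at no less than a quarter of its molar concentration.

Revise the draft as follows.

1. Measure each baseline IC50 after premixing with conditioned medium.
2. If both remain at 100 pM, plan on about 100 pM for wild type and 0.5-2 nM for the silenced reagent.
3. Make twelve threefold dilutions from 200 nM, which is 100 times the highest estimate.
4. Prime THP-1 cells overnight with 10 ng/mL IFNγ and confirm CD64. Plate 250,000 with 20,000 reporters per well in 96-well plates, adding antibody together with 8 µg/mL R848.
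5. Read at the peak of an antibody-free time course. The roughly 16 hours suited to IL-23 may not suit TNF.
6. Fit four-parameter curves, confirm both plateaus, and average log IC50s across experiments. Report each shift from baseline and the ratio between reagents.
7. Swap Fc regions both ways if possible. Potency should follow the Fc only in co-culture. Check TNF transcripts for altered production, and test whether CD64 blockade moves the wild type toward the silenced value.

These ranges come from IL-23 with one producer line, and the mechanism is inferred, so set acceptance limits from your own curves. Human IgG in the medium could shrink the wild-type advantage, and none is expected with producers lacking Fc receptors.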